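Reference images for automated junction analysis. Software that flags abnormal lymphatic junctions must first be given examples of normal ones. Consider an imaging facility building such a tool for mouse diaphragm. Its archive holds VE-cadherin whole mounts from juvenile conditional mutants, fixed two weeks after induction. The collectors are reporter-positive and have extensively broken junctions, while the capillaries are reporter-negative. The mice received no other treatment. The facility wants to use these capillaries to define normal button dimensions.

The reference set should come from control animals. A negative reporter suggests that a capillary kept its gene, but its junctions also depend on the collector that receives its lymph. Severe collector disruption can disorganize buttons within two weeks, without any further insult. Software trained on this archive could learn to call damaged buttons normal.

First, obtain diaphragms from tamoxifen-treated control littermates and sample matching regions. Select capillaries by blind ends and network position, since mutant collectors can acquire LYVE1. Measure button length, spacing and orientation, summarize them per mouse, and set normal ranges from these animals alone. Gaps between buttons belong to the normal pattern.

Next, treat the archived capillaries as test samples. If they fall outside the ranges, examine an indirect cause by confirming that they are unrecombined, that collector damage appears earlier, and that tracer drains poorly.

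This effect is known from images of juvenile ear skin, and its extent in the diaphragm is uncertain. The littermate comparison lets the facility find out without building the answer into its software.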